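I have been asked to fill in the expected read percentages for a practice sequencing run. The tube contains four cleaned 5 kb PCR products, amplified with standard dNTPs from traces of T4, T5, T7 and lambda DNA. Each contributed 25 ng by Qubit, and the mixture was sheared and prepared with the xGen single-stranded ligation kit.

Reads from this preparation roughly follow the mass that really entered the tube, so I need to know whether the Qubit values hold. With DNA extracted from T4 particles I would doubt them. Its glucosylated, hydroxymethylated cytosines seem to make the dye read about threefold low, leading to overloading and surplus reads. My T4 fragment, however, was copied with standard nucleotides, so it contains plain cytosine, and the leftover template is negligible. No correction is needed. I will divide 25 ng by 100 ng and enter 25% for each product.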